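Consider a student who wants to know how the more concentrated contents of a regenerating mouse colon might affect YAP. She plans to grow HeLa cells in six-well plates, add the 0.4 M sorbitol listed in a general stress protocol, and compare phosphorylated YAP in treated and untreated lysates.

A phospho-YAP band records the balance of kinase and phosphatase activity under the particular stress applied. At 0.4 M, sorbitol raises YAP phosphorylation in HEK293T cells. At 0.1 M, it acts through OXSR1 to lower phosphorylation in HeLa cells within 20 minutes. A strong dose is therefore an unsafe substitute for a weak one. Because outcomes vary between laboratories, the student should verify the direction of both phospho-S127, relative to total YAP, and CTGF expression in her cultures. Her working treatment should be 20 minutes at 0.1 M, which mirrors the colon's rise.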